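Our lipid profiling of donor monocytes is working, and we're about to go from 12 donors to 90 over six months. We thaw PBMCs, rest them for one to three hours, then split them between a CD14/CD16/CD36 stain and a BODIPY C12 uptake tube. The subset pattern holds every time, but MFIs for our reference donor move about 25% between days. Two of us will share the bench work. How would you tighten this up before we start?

I'd fix the rest time first. Monocytes are still recovering and changing surface markers between one and three hours, so choose two hours, give or take ten minutes, and stagger the thaws. Use the same cell density and low-binding polypropylene tubes, since adherence selectively loses monocytes.

Next, find where the 25% comes from. Have both of you run the reference donor in duplicate on three days, alongside stable fluorescent beads. If the beads move too, it's the cytometer, so set voltages to bead targets each day. If only BODIPY moves, it's probably the uptake step. If everything on the cells moves, look at thawing and counting, and a consistent gap between you points to technique.

Uptake is usually the touchiest part because it depends on the ratio of probe to albumin. Make single-use probe aliquots, and fix the BSA concentration, cell number and volume. Use prewarmed medium, a timed incubation in the linear range and an ice-cold stop, then acquire after a consistent delay. Run duplicates plus ice and no-probe controls. If that tube lacks CD14 and CD16, add them after uptake so changing subset proportions don't masquerade as changing uptake.

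Buy single lots of antibodies, serum, BSA and probe for the whole study. Bank about 30 reference vials from one draw, plus a second donor's, and run both in every batch. Normalize to the first and use the second to check that the correction helps, since one bad reference thaw can distort a whole day. Keep the raw values too.

Balance study groups across days and operators, at perhaps six to eight donors per batch, with any repeat samples from one donor together. Use a shared gating template and include batch in the analysis. Set repeat criteria now, such as viability below 80% or a reference outside your pilot range. I'd start once the reference CV is around 10 to 15%, and if uptake stays noisier, make within-donor subset ratios its main readout.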